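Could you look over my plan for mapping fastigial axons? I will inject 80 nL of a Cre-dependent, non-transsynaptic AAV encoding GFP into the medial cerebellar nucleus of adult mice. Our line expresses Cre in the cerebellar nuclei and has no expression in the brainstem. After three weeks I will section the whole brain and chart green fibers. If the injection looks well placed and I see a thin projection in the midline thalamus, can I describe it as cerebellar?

A fiber map shows the axons of every neuron able to switch on the label, so the question is which neurons those are. With AAV1-Cre injected into the cerebellar nuclei of Ai14 reporter mice, they tend to include some directly infected parabrachial cells, even when the site looks contained. An unexpected target with parabrachial input would then need independent confirmation.

In your design, the mouse supplies the Cre, and its brainstem has none. Stray virus cannot turn on GFP in parabrachial neurons or their axons, and your tracer does not cross synapses. The ordinary workflow is therefore enough.

1. Check that the green cell bodies lie in the medial nucleus, noting any in the adjacent interposed nucleus.
2. Register the sections to an atlas and chart fibers on both sides with consistent imaging settings.
3. Examine the midline thalamus at high magnification, distinguishing branches with boutons from smooth passing axons.

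Go ahead with the injections, and report a thin projection from a well-placed site as a sparse cerebellar output.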